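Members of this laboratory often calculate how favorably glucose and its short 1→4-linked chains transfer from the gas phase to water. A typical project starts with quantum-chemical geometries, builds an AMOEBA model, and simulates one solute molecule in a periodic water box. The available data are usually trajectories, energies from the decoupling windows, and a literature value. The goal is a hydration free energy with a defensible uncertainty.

An oxygen's quadrupole helps describe its lone pairs, so any reduction weakens hydrogen bonding, and the loss adds up over a sugar's hydroxyls. The conventional factor of 0.6–0.7, borrowed from small alcohols, leaves glucose some 4–6 kcal/mol less negative than the commonly quoted value. Step 2 therefore matters most.

1. Derive multipoles in Poltype2. Choose grid-based distributed multipole analysis, because the expectations below need rechecking with other schemes.
2. Keep oxygen quadrupoles at 100%, without adding hydrogen scaling. Check the finished file against the unscaled values, since the reduction can be automatic. If 0.7 was applied, divide each affected component by 0.7. The hydroxyls dominate, while the ring oxygen hardly matters.
3. Calculate ΔG(hydration) = A − B − C. Here A and B are the free energies of removing electrostatics in vacuum and water, respectively, and C is that of removing van der Waals interactions in water. The vacuum term accounts for the solute's internal electrostatics.
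4. Run three replicates and report their spread, because bootstrapping overstates precision.
5. Combine glucose results as 0.36 × α + 0.64 × β, since real solutions contain both anomers. Expect roughly −26 kcal/mol.
6. Check other properties, because low vapor pressure makes the −25.5 kcal/mol reference uncertain. Glucose should form about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles above 145°. Expect donor lifetimes near 8 ps, probably too long for α, and finite-size-corrected diffusion around 6.6 × 10⁻¹⁰ m²/s at 0.1 mol/kg. Shell structure barely changes with scaling and cannot decide it.
7. Validate separately above about 0.5 mol/kg, since full quadrupoles worsen diffusion in concentrated solutions. Check α1→4 torsions too, as they can depart from NMR estimates.
8. Continue scaling small alcohols. For other sugars, evidence is lacking, so test both 0.7 and 1.0 against independent data.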